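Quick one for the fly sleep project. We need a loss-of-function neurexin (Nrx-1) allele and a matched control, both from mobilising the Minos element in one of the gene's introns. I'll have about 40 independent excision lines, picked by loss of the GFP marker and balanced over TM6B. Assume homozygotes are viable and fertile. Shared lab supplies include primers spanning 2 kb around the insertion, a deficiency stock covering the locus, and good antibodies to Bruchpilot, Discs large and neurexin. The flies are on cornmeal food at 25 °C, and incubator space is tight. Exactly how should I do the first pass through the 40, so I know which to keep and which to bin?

Loss of GFP records that the marker has gone or been damaged. The desired allele lacks neurexin function, and several steps separate those two events. Minos usually leaves cleanly or with a small footprint, and flanking deletions are uncommon. Because this element lies in an intron, even a real deletion may be spliced away harmlessly. Most of the 40 should therefore be functionally normal, and possibly all of them.

PCR across the insertion is the customary first pass, but it reports local DNA structure. A shortened product could represent a harmless intronic deletion. A missing product could mean a useful deletion through a primer site, retained transposon sequence or a failed reaction. PCR is well suited to confirming a clean control, but sorting mutants by band size would leave their function unknown.

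The neurexin antibody tests much closer to the required property. Homozygotes are viable and can be recognised as non-Tubby larvae, so no balancer copy will mask a loss, and deficiency crosses would add vials and a generation without helping detection. Neurexin is concentrated in the larval neuropil, where Bruchpilot can show that a blank specimen was intact and accessible to antibody. Bouton counts using Discs large would be slower and less specific.

Staining could miss an inactive protein that retains its epitope, but with limited space, clear protein loss is the sensible selection criterion. Normal staining likewise cannot establish precise excision, so the control needs sequence confirmation.

Stain several non-Tubby larval brains from every line for neurexin and Bruchpilot, alongside wild type at identical imaging settings. Keep lines with absent or strongly reduced neurexin and normal neuropil labelling. Keep three normally staining lines, sequencing their 2 kb products to select the cleanest excision as the control, and bin the rest. This should reliably identify protein loss, although there is a substantial risk that none of the 40 shows it.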